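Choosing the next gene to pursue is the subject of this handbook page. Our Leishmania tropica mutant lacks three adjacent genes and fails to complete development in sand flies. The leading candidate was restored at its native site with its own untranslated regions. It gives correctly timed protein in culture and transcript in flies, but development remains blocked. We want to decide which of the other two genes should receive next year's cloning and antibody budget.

The candidate's protein has only been seen in culture, whereas development was scored in flies. Dropping it would be premature, because a transcribed add-back can lack detectable protein specifically in the insect. How often this happens is unknown, so check before reallocating money.

1. Run parallel infections with wild type, the mutant, the candidate add-back and an intact whole-locus add-back. The last provides a benchmark for expression that rescues.
2. Dissect when wild type expresses the protein, including before development diverges if possible. Early samples help separate faulty expression from arrest.
3. Immunostain gut cells beside cultured add-back cells with identical settings, taking background from gut-derived mutants. This distinguishes lost expression from failed staining.
4. Compare location, intensity and positive fraction within morphological stages, because different stage mixtures distort pooled signals.
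5. Move to the neighbours if expression matches the rescuing whole-locus line. The candidate is then insufficient alone, although it may still be needed.
6. Keep the candidate and consider another construct if protein is absent. Absence at a normally positive stage implicates the construct, while earlier arrest leaves cause and effect open.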